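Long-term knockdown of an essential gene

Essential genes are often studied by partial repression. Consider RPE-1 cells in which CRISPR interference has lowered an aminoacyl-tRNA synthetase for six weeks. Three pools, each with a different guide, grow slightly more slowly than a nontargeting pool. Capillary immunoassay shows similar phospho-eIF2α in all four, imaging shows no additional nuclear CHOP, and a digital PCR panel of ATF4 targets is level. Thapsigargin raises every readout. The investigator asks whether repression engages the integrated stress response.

Measure translation of ATF4 with an internally normalized reporter before drawing a conclusion. Place a red fluorescent protein downstream of ATF4's two upstream open reading frames, and express GFP from its own copy of the same promoter. Green fluorescence then accounts for differences in promoter activity and bulk protein synthesis.

The reason lies in the duration of the stress. Over weeks, feedback can blunt phosphorylation and target transcription while ATF4 translation stays modestly raised. Changing instruments does not remove this problem, and detecting an intense thapsigargin response does not establish sensitivity to a faint one.

Deliver the reporter to fewer than half the cells in each pool, and sort with common gates. Split every pool between vehicle and ISRIB, an inhibitor of the response, and include thapsigargin to show that the reporter can rise. Starting conditions for titration are 500 nM ISRIB for 24 hours and 250 nM thapsigargin overnight.

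Analyze 5,000 or more single cells per sample by flow cytometry on four different days. Take the median of the individual red/GFP ratios and divide it by that day's median for vehicle-treated nontargeting cells to obtain R. Each day counts as one replicate, and noisy results call for additional days.

Next, restore the synthetase from a blue-tagged construct that the guides cannot repress. Among blue cells, compare R with that of a tag-only control. Activation is supported when R consistently exceeds 1 across guides and falls toward control values with both ISRIB and restoration.

Examine the colors individually, as dimmer GFP can mimic induction. Test the knockdown-by-treatment interaction, as ISRIB can also affect controls. Experience with this method is narrow and supplies no numerical threshold, so seek confirmation that native ATF4 gains ribosome footprints without matching mRNA gains. Whether the response slows growth requires a separate, longer ISRIB experiment.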